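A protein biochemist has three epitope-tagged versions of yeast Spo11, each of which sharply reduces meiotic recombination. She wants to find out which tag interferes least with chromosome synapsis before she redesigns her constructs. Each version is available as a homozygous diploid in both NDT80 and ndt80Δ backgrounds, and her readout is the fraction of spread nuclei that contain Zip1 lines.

Use the NDT80 strains, harvested at their own prophase peaks at one temperature. To see why, approximate accumulated breaks as rate × active time. Synapsis depends on those breaks. Prolonged arrest probably extends the active time, taking some weak variants to synapsis in most nuclei while scarcely helping others. Each variant thus has its own gain, which ratios cannot cancel, and rankings can change.

Match stages through the denominator instead: among at least 100 Red1-positive nuclei, report the fraction with two or more Zip1 lines. The bias for these tags is unknown, but comparing both backgrounds would reveal it.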